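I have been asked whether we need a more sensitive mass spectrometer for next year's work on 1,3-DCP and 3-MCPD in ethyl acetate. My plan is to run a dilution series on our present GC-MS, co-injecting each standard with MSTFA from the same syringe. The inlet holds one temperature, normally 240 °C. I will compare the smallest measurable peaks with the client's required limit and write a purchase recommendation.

A quick dilution series could make me blame the detector for signal lost in the inlet. These two compounds give larger peaks by MSTFA sandwich injection near 100 °C than at the customary 200–250 °C, so our default could make the instrument look worse than it is.

Because findings vary from lab to lab, I need our own comparison before I quote a limit. I'll layer 1 µL of MSTFA, 0.2 µL of air and 1 µL of standard, use 60 seconds splitless, and make three injections each at 100, 150 and 240 °C. I'll judge the raw areas. A labeled standard would suffer the same losses and make the ratios look fine. Going colder than 100 °C would only shrink the peaks and add scatter.

The dilution series goes at whichever temperature gives the weaker compound its largest repeatable area. Even at 100 °C, I expect under half the response of a fully derivatized standard. If we meet the client's limit, I'll advise against buying. If we miss it, I'll try sealed-vial derivatization before requesting a quote.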